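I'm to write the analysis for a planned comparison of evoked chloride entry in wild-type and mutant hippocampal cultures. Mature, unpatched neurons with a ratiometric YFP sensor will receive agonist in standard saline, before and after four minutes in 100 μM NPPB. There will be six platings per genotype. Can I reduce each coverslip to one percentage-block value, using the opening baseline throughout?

The usual objection would be unequal sensor expression between genotypes, but the ratio takes care of that.

I'm less easy about letting one number stand for everything a drug does. If it also moves the readout by another path, that movement gets folded into the target's share. Nifedipine can do this in fibroblasts, raising the calcium whose entry it's supposed to block, by an uncertain mechanism, so that a continuing rise can hide inhibition.

NPPB likewise lifts the resting chloride signal, probably because it depolarizes neurons by some 10 mV and so favours entry elsewhere. Measured from the opening baseline, my second peak would include that lift, and I'd underestimate block. If the mutant merely depolarized more, I could report that it had fewer sensitive channels.

The script must treat a rise under the blocker as potentially real chloride, and never remove it as pH drift. It will output the baseline shift, the peak measured from the settled NPPB baseline, and recovery separately. To interpret those, I'll request two additions for each genotype. One is an NPPB run in about 8 mM external chloride, with gluconate as the substitute, where a shift due to influx should vanish. The other is current clamp with NPPB, agonist and the combination, so I know whether the peaks I'm comparing were reached at similar voltages.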